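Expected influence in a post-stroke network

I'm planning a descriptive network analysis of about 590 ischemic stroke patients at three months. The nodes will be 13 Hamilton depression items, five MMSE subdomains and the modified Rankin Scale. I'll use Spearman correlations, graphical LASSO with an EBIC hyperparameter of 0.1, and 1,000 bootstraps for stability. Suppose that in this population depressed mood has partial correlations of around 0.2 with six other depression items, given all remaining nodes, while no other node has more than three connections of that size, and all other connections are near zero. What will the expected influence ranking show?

One-step expected influence is the signed sum of a node's edges. In the stated population, depressed mood starts at about 6 × 0.2 = 1.2, while no competitor exceeds about 0.6. The question is whether any step can erase that gap.

The associations first pass through coarse item scores and Spearman correlations. Ties and floor effects can weaken them, especially for rarely endorsed symptoms. Reversing the ranking would require mood to lose about half its total while a competitor lost almost nothing. That is unlikely, since depressed mood usually has a reasonable spread of scores.

Next, each association is adjusted for every other node, including the Rankin score. Conditioning on disability could remove shared variation among symptoms, or create associations if disability is their common consequence. However, the stated partial correlations are already conditional on all remaining nodes, so that adjustment takes nothing further from the gap. It only means that the result describes connections at a given level of disability and cognition.

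Finally, sampling and LASSO act on the edges. With 590 patients, each has a standard error of roughly 0.04, so edges of 0.2 should nearly all survive. Shrinkage trims the competitors' edges too, and the permissive EBIC setting may admit a few spurious ones, but these should be far too small to supply the missing 0.6.

Depressed mood should therefore rank first by a clear margin, with a raw expected influence of roughly 0.8 to 1.1, and remain first in most bootstraps. The order of the runners-up will be less stable.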